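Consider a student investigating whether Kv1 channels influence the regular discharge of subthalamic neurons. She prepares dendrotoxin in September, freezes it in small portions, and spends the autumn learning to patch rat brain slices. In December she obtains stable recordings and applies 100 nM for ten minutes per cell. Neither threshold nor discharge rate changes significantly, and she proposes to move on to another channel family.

A negative pharmacological result requires both an active reagent and a sensitive measurement. Dendrotoxin solutions may deteriorate over weeks in the freezer, so the December recordings could look the same whether or not the channels matter. A larger sample cannot separate these possibilities.

The student should first deliver her remaining stock through the same apparatus to large deep cerebellar nuclear neurons, where threshold should fall. Without that confirmation, she must repeat using fresh, verified toxin, preferably within four weeks of dissolution. This interval is a cautious estimate, and a direct activity test takes precedence.

The expected fall is only about 1.5 to 4 mV, small enough for depolarization to mask through sodium channel inactivation. In both cell types, she should therefore block fast synapses, record the undriven rate, and then restore baseline interspike voltage with constant current. Threshold is read at 10 V/s from averages of at least 50 peak-aligned spikes.

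Only verified activity, together with confidence intervals excluding meaningful effects, justifies assigning the channels little role in somatic firing.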